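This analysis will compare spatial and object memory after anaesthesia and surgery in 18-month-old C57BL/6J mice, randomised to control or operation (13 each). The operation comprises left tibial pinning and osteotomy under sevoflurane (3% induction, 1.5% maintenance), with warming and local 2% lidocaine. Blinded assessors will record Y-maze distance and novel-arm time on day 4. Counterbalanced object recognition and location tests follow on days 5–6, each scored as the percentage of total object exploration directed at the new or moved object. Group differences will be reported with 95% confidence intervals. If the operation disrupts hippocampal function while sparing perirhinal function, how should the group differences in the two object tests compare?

Detecting that an object has moved depends heavily on the hippocampus, whereas recognising a new object relies mainly on perirhinal cortex. In both tests, a score of 50% indicates no preference.

Operated mice may still favour the left hindleg on days 5–6, which raises the question of whether lameness could pass for forgetting. However, a pinned tibia bears weight within days, and each score is a share of the animal's own exploration, so exploring less does not in itself reduce preference. Both tests also demand essentially the same walking. To create a selective deficit, a sore leg would have to deter approaches to a moved object while sparing approaches to a new one, which is implausible with counterbalancing. Even a modest reduction in Y-maze distance would therefore leave this comparison interpretable.

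The group difference should be larger for object location. Operated mice should fall towards 50% while controls prefer the moved object, whereas both groups should prefer the new object similarly, giving a recognition difference near zero.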